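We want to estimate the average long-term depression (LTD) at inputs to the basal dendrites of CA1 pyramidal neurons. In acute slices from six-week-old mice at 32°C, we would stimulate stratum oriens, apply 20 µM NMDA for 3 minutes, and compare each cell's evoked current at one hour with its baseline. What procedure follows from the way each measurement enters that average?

A neuron contributes only if it is recordable at one hour. Let f be the fraction that fail, R the mean depression in those that recover, and U the depression the others would have shown. Then:

Population mean = (1 − f)R + fU.

Reporting R is off by f(R − U). Plain washout assumes that f is negligible, yet experience with these neurons shows that this pulse can depolarize some irreversibly. Since U is unobservable, we must aim to keep f small, and measure it.

The pulse is needed for induction, but receptor activity afterward can be blocked without preventing LTD. So follow NMDA immediately with 100 µM APV for 5 minutes. Use artificial cerebrospinal fluid with 1.3 mM MgCl₂ and 1 mM sodium ascorbate throughout, which in practice supports cell health.

Whether this lowers f or shifts R relative to washout is still an open question. Therefore count losses in treated cells and in time-matched APV-only controls, and report them alongside R. If failures persist, reduce the pulse's strength or length and confirm that LTD remains.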